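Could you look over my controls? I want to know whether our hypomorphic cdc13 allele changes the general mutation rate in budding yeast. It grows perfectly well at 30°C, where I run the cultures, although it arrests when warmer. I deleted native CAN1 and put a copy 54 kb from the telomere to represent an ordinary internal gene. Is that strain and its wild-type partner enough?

You could mistake a regional increase for a genome-wide one. Even in healthy cultures, a few poorly capped cells can resect beyond 70 kb, leaving highly mutable single-stranded DNA. Expect approximately fourfold more mutation at your site from this alone.

Put your internal control well beyond 90 kb, where the effect should vanish. Keep the existing reporter and add strains at 35 and 70 kb, because these distances are calibrated for only one allele and arm. Compare each position with wild type using a dozen cultures or more. An excess that fades inward points to resection.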